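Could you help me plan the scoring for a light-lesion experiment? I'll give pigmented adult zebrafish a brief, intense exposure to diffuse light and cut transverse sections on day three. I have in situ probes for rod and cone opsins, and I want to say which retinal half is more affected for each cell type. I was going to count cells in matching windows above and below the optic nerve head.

Use the middle of the retinal arc as your dividing point, because the nerve sits in the ventral half. In pigmented adults three days after 30 minutes of diffuse, UV-containing light at about 200,000 lux, your windows would find rod loss only dorsally. Yet the central rod lesion stretches about three times as far ventrally as dorsally from the midpoint, probably because most of it lies between the two landmarks.

1. Trace each retina from one margin to the other and mark half that length.
2. Set lesion borders for each probe separately. Rod loss is graded, so consistently require at least a 50% fall in rhodopsin signal.
3. Express the lesion's reach on each side as a percentage of the half arc. This describes extent, not the proportion of cells killed.

The reversal isn't established for other lamps or exposures. If yours differ, split one set of rod borders at the nerve and then at the midpoint to see whether the worse side changes. Either way, base your statements about halves on the midpoint.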